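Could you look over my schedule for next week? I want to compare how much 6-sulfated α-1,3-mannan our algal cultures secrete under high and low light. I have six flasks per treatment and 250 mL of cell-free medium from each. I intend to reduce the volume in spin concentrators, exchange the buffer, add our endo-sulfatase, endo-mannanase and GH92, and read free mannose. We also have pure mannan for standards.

Add an anion-exchange step, because your present plan could return zeros from productive cultures. Spin concentrators retain neighboring polymers, and the enzymes may stay inactive until the mannan is enriched. This rests on limited observations, so digest one unpurified aliquot for comparison.

First, run a pilot salt series and identify mannose-rich fractions by acid hydrolysis. Washing at 1.35 M NaCl and eluting at 2.5 M is a reasonable starting point. Process every flask this way, plus a known mass of standard to determine recovery.

Next, desalt and digest with each enzyme at 0.01–0.1 mg/mL in 10 mM MOPS (pH 7.5), 0.5 M NaCl and sea salts. Include an exo-acting mannose-6-sulfate sulfatase, since otherwise most product remains sulfated and escapes your mannose readout.

Finally, subtract undigested controls and convert signal to mass using identically digested standards. Divide each eluate's mannan mass by the product of fractional recovery and 0.250 L. Any blank sample remains inconclusive until added mannan raises its signal as much as it does in buffer.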